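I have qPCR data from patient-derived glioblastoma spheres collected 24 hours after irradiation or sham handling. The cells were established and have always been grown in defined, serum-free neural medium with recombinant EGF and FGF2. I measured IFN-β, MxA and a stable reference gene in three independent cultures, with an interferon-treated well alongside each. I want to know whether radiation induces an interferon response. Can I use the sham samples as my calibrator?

A quick fold change could understate induction if the sham cells were already stimulated by their medium. That is a concern with human platelet lysate, which can activate type I interferon signalling in glioblastoma cells. Your spheres have only ever grown in defined medium, so this cause is absent and there is no reason to move them into bovine serum. Use the shams as planned. Calculate ΔCt as target minus reference, subtract each culture's sham ΔCt from its irradiated ΔCt, and report 2^(−ΔΔCt). Confirm that the interferon wells show MxA induction.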